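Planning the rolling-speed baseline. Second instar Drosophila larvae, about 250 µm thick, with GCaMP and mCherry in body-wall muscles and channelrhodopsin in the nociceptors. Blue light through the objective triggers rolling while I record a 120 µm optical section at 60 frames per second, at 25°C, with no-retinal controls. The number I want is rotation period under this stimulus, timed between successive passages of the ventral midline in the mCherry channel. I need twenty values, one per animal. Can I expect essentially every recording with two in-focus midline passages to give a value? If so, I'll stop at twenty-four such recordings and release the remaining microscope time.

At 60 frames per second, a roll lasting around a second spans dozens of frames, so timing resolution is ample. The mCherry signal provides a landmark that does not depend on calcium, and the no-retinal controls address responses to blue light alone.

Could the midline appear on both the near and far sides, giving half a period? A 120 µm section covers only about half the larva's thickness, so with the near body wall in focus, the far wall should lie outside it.

Does seeing only half the body cost anything else? A rolling larva bends into a C, with muscles shortening on the inside of the curve and lengthening on the outside. The section may catch mainly one of those states, and a stimulus arriving from one side need not give both views equally often. That would matter for a study of when muscles switch on and off. Your measurement needs only the times at which a landmark passes, however, and mCherry shows that landmark whether the nearby muscles are contracting or relaxing.

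Could the trigger influence the speed? It might, but you want the period under this very stimulus. Larvae that fail to roll or drift out of focus will cost some time, yet they never enter the count of twenty-four. The four spares are therefore all available for oddities such as an interrupted turn.

Yes, expect essentially every such recording to give a value. Stop at twenty-four, one per animal, confirm as you mark the passages that the turn continues between them, and release the remaining microscope time.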